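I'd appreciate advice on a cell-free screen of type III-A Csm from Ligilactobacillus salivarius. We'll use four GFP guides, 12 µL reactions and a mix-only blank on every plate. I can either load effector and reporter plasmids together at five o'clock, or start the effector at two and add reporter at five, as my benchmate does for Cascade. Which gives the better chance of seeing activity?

People often fret that the extract's own fluorescence will distort the ratios, but your blank lets you subtract it.

What catches my eye is that your two timetables are different experiments. A batch reaction keeps changing once started, so a target arriving late meets different conditions as well as more effector. Whether that trade pays has to be learned for each system.

For your benchmate's Cascade, it pays. For your kind of Csm, repression seen with simultaneous addition can vanish after pre-expression. We don't know the mechanism, but the two o'clock start could have you discarding good guides, or the whole system, as inactive.

Load everything at five. Use 1 nM of the Csm, Cas6 and array plasmid with 0.5 nM reporter, including any polymerase plasmid and inducer at the same moment. Put two 5 µL portions directly into the reader for 16 hours at 29°C, beside nontargeting and template-strand controls. Beforehand, check where your four guides bind. The preference is provisional, but a working complex may give no repression far down the transcript, so make sure that several lie near its beginning.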